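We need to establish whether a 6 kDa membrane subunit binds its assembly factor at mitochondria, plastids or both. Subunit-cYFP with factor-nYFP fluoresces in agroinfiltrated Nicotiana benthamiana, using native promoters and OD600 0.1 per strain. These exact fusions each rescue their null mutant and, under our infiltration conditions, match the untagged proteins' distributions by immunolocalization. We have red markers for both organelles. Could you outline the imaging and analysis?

The usual approach is to image one fluorescent pairing against the markers, and its weakness is that fluorescence alone does not prove normal targeting. With untested fusions, a YFP fragment can cover a small membrane protein's targeting signal and hide a whole compartment. That is when you need both reciprocal pairings against every marker, with changes of terminus and expression level.

Your exact fusions, however, rescue the mutants and localize like the untagged proteins under the conditions you will use. Targeting has been checked independently, so go ahead with the pairing you have.

1. Make two mixes, one for each marker, because the markers share a color. Keep every strain at OD600 0.1, giving 0.3 in total.

2. Include a negative control, ideally a nonbinding partner variant that reaches the same compartments. Add single-fluorophore samples to check bleed-through, and uninfiltrated tissue to assess chlorophyll fluorescence.

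3. Image living tissue at about three days, matching the timing of your immunolocalization. Scan the channels sequentially and avoid saturated pixels.

4. Measure Pearson and thresholded Manders coefficients in about ten regions per marker, and test significance by Costes randomization. Carry out three independent experiments.

5. Record short time-lapse series. Signal that belongs to an organelle should travel with it, whereas a passing neighbor will separate.

6. Draw line profiles across labeled organelles. If the marker is internal and YFP extends beyond it, that suggests the outer membrane. Add endoplasmic reticulum and Golgi markers only if some signal remains unassigned.

Report the compartments that show reproducible overlap and sustained co-movement, and present the rescue and immunolocalization data as the basis for your choice of constructs. Because reassembled YFP is effectively irreversible, draw no conclusions about how long the native complex lasts.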